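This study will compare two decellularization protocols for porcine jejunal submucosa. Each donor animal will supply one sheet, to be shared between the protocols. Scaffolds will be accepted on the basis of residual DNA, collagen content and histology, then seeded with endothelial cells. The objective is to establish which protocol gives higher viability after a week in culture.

Protocols will be compared within smooth tissue and within wrinkled tissue. Lengthwise halves may separate these regions, whose viability can differ enough to reverse a ranking even when acceptance tests match. We will therefore identify both regions visually, cut along their border and randomize each animal's pieces from each region to both protocols. Day-7 differences, A minus B, will be calculated per animal and region, then averaged across animals with confidence intervals. Pooling will require agreement between regions. As prior evidence is narrow, we will also measure the regional gap under each protocol.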